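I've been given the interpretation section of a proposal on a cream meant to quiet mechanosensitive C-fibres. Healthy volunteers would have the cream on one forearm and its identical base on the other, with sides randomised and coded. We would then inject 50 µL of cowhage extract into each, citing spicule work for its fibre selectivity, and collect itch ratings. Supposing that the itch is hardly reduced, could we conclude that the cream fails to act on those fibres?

Reviewers will think first of expectation effects on ratings, but the coded, identical base takes care of those.

The weaker link is that the probe's specificity is vouched for by one procedure and will be relied on in another. A probe may seem to address a single class of cell because it is deposited beside that class alone. Once it spreads further, a second pathway can join in and conceal a successful block of the first.

Cowhage is such a probe. On spicules it barely produces flare, but as an injection it flares over roughly ten times the area and causes more pain. That signals recruitment of mechano-insensitive C-fibres, probably through endings too deep for spicules. I don't know how much of the itch they would carry, but surviving itch could be theirs. We might abandon a cream that did just what it was designed to do, so I couldn't draw the proposed conclusion.

I'll rewrite the challenge, allowing cowhage only as spicules. For injection I'll specify 50 µL of β-alanine at 8.9 mg/mL and, at a separate site, BAM8-22 at 0.04 mg/mL, in synthetic interstitial fluid at pH 7.4. Both excite mechanosensitive C-fibres and largely spare mechano-insensitive ones, although the evidence is limited, and I'll make BAM8-22 the main test because A-fibres also contribute to β-alanine itch and could conceal a successful block. I'll also add laser Doppler scans at baseline, 1.5 and 3.5 minutes, which should show no widespread flare before we interpret the ratings.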